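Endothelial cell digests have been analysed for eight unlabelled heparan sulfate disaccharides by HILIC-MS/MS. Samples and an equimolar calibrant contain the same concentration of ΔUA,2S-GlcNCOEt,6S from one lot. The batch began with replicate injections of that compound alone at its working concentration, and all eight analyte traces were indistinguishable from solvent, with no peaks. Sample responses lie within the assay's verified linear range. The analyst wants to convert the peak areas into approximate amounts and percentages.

The calculation follows from what contributes to each peak.

1. Let n be the amount of one disaccharide injected and q the amount of internal standard. With response factors k and h, and a shared factor g for injection-to-injection variation, the standard's area is ghq. The analyte's summed fragment area is g(kn + bq), where b represents any signal that the standard contributes to the analyte's transitions.

2. Divide the analyte's area by the standard's area to cancel g. This gives R = kn/(hq) + b/h. Because q is fixed, R = mn + R_blank, with slope m and an intercept equal to the ratio in a blank containing only the standard.

3. Consider when that intercept matters. As n falls, mn shrinks and R_blank does not. A structural analogue that contributes background can therefore set the floor for the analyte it most resembles, here ΔUA,2S-GlcNAc,6S, even while the fragile trisulfated species remains measurable. Low amounts would be inflated unless R_blank were subtracted from both sample and calibrant ratios.

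4. Evaluate the term for this batch. The opening injections contained the same lot at the same concentration and gave no analyte signal. Thus b is negligible, and R = mn.

5. Write this relation for sample and calibrant, then divide to cancel m. The result is the ordinary single-point formula: amount = calibrant amount × R_sample/R_calibrant.

6. Apply it separately to each disaccharide, since their response factors differ. Multiply by the ratio of final sample volume to injection volume to obtain the amount in the vial. For composition, divide each amount by the sum of all eight and multiply by 100.

The usual calculation is appropriate, with no background correction or change of spike. Treat these single-point results as semi-quantitative, because one analogue may not track every analyte's matrix effects. Any weak response should be investigated as sulfate loss, adduct formation, adsorption or suppression. Revisit step 4 when the lot, spike or instrument changes.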